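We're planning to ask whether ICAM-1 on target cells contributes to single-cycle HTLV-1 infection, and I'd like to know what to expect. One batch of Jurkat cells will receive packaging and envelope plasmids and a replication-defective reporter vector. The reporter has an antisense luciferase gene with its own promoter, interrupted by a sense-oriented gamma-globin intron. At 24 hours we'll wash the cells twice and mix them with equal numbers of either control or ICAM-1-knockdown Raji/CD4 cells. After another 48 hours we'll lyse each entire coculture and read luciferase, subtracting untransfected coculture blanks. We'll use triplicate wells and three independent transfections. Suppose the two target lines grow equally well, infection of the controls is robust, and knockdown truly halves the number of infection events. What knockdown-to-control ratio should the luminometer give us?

I'll follow the reporter through a transfected Jurkat cell, since the producers end up in the lysate too. Could they make luciferase straight from the plasmid? The transcript from the luciferase promoter carries the intron backwards, so it cannot be spliced and the coding sequence stays interrupted. The vector transcript can lose the intron, but carries luciferase in antisense. A working gene appears only after that spliced RNA is packaged and reverse transcribed. Direct plasmid expression should therefore be negligible beside a robust infection signal.

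Next I think about the wait. During the first 24 hours, the Jurkat cells begin making particles and can touch one another, so some could infect their neighbours. Washing would not remove those cells, and an untransfected blank would not subtract their light. To move the ratio from 0.5 to 0.6, though, they would need to supply a fifth of the control signal. I expect less, because Jurkat–Raji contacts support efficient transfer and the producers spend most of their productive period in coculture. A well of transfected Jurkat cells alone would estimate that contribution.

After mixing, the producers keep making virus, so the washes cost little. A Raji cell receives particles at a contact, reverse transcribes and integrates the vector over roughly the next day, and then accumulates luciferase. It has no packaging genes, so it cannot spread the reporter and amplify the difference. Both target lines grow equally, and I see no reason for ICAM-1 knockdown to change the light produced per reporter copy. Even a cell infected twice contributes roughly two copies' worth, so the signal should track infection events.

I expect a blank-subtracted knockdown-to-control ratio of about 0.5. Any infection among the producers would nudge it slightly upward, but the assay should report the halving essentially as it stands.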